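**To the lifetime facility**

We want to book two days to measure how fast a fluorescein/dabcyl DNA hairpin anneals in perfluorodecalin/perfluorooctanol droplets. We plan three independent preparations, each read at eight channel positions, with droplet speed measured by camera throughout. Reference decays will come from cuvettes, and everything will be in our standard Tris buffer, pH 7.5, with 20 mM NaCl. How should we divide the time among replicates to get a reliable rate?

**Reply**

Pump drift often spoils the time axis in these experiments, but your continuous speed measurement takes care of that. I would look instead at what all the replicates share, namely conditions chosen in bulk solution and applied in a two-phase system. If the added boundary changes the signal, it will do so in every repeat, and averaging will only tighten the error bars around a biased answer.

Your fits would convert that change into an incorrect duplex fraction. You could leave with three concordant rates that are all too high or all too low, and we can't predict which.

The 20 mM NaCl is the weak point. In our carrier, low salt distorts labelled hairpin decays even when cuvette decays are salt-independent. The interface is the probable culprit, and raising the salt removes the effect. Prepare everything in 25 mM Tris, pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, including any diluent stream.

Give the first morning to hairpin and pre-annealed duplex in both formats. Look for agreement within about 0.03 in amplitude fractions, 10–20% in hairpin lifetimes and 3% in the duplex lifetime, with no change along the channel. Reserve the afternoon for titrating salt upward if needed. Then run all three preparations on day two, using the buffer and references that passed.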